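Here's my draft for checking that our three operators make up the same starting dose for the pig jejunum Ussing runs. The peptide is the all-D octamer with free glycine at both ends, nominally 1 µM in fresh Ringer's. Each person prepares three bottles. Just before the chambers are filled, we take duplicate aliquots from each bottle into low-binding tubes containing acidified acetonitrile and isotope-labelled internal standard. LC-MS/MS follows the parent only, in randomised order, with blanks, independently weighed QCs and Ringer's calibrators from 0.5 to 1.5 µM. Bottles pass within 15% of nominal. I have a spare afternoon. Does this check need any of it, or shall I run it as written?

The aliquots come from bottles of fresh Ringer's before the chambers are filled, so the peptide will have met only salts, buffer and container walls. Following the parent alone is a sound way to measure dose when the intact molecule is what matters and the calibrators resemble the samples. Both conditions hold here. Glycine is achiral, so the ends of an otherwise all-D peptide may be less protected from jejunal peptidases than the name suggests (findings on this are mixed), but these samples never touch jejunum. Even if some peptide broke down in a bottle, the assay would correctly report less parent.

Adsorption is plausible at 1 µM in a protein-free solution. However, peptide lost to the bottle wall is a real shortfall in the starting dose, and sampling just before filling captures it. Loss after sampling is limited by the low-binding tubes and acidified acetonitrile, with the labelled standard already present to track recovery. Ringer's salts can suppress ionisation, but the calibrators contain the same salts and the internal standard experiences the same suppression. An error in the calibration stock could shift every result together, which the independently weighed QCs would expose. Blanks cover carryover, and randomisation keeps instrument drift from looking like an operator difference.

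The replication also suits the purpose. Duplicate aliquots show sampling and analytical scatter, while three bottles per person help distinguish one bad preparation from a consistent habit. Nine bottles would not resolve a subtle bias between people, but you are judging each against a practical tolerance. The passing range of 0.85 to 1.15 µM sits comfortably inside the calibration range, and an isotope-dilution assay should ordinarily be precise enough to apply it. A bottle outside the calibration range would fail regardless of its exact concentration.

The plausible ways of getting a misleading starting concentration are already covered, and what happens to the peptide after tissue contact has no bearing on whether three people prepare it alike. Keep your afternoon and run the check as written.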